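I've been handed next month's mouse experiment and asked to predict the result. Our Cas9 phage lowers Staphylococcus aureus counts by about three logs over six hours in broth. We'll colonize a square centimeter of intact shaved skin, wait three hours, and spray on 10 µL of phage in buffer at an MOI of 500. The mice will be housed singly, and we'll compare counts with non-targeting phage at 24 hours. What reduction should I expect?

It's tempting to take the broth figure and discount it a little. But that treats 24 hours on the animal as 24 hours of activity. Where a treatment relies on the recipient to produce the active molecule, the time that counts is the time during which the recipient can produce it. That may end long before sampling.

Here the bacteria must make both Cas9 and guide RNA after the DNA enters. They have six hours in liquid to reach the broth result, and will have about 15 minutes before this spray dries. Drying probably suppresses expression, so even complete adsorption wouldn't reassure me. My prediction is little or no detectable difference from the control, despite 500 particles per cell. We'd then be tempted to redesign a guide that works.

I'll recommend giving the same 10 µL in about 40 µL of water-based hydrogel, spread across the patch and left wet. I'd expect a reduction that way, though I can't promise three logs: the evidence is limited, and some of the benefit may come from retention. Beforehand, I'll check that the gel has no antimicrobial additives, leaves phage and strain unharmed, and stays moist on a mouse for six hours, using more if it doesn't. We can keep the buffer groups to see whether the vehicle matters. The figure to report will be mean log₁₀ CFU with non-targeting phage in gel minus that with targeting phage in gel.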